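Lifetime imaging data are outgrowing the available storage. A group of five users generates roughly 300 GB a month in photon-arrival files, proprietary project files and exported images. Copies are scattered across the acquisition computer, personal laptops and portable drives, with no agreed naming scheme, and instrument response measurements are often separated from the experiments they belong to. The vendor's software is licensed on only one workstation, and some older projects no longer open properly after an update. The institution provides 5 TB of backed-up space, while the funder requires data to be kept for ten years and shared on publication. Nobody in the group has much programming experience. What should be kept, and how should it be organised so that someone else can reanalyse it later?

Keep the raw photon files, their calibrations and enough description to repeat the analysis, all in one place on the institutional storage. At 3.6 TB a year, your current output would fill that in under 17 months, so ask IT or the library now about archive storage, budgeting for up to 36 TB over ten years.

For each experiment, retain the photon data, instrument response, reference dye measurements, regions or masks, fit settings and final results as CSV. Discard duplicates, regenerable images and, where policy allows, documented failed acquisitions. Keep project files for published work, and whenever they hold the only copy of the photons.

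Use one folder per session within each project, named like 2025-03-14_AB_osmotic-shock, with subfolders for raw, calibration and analysis. Copy the instrument response into every session that uses it, since it is tiny. Add a README from a shared template covering samples, treatments, objective, wavelengths, repetition rate, temperature and software version, and list each session in one group spreadsheet. Upload on the day and make the raw folder read-only.

To escape the single licence, also export important datasets with the decay information intact, as PTU or OME-TIFF stacks with the time bin width recorded. A coloured lifetime image cannot be refitted. FLIMfit and FLIMJ in Fiji are free and need no programming, but test your exports in them first. Ask the vendor for the previous software version to rescue the older projects, and export before future updates.

On publication, deposit the relevant sessions in the BioImage Archive, or Zenodo for sets under about 50 GB. Move finished projects to the archive every few months, keeping the 5 TB for active work.

Put one person in charge and start with new data, then gather the backlog, deleting nothing until the central copies are verified. Finally, have a colleague reproduce one result on another computer using only its folder. Whatever they have to ask belongs in the README.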